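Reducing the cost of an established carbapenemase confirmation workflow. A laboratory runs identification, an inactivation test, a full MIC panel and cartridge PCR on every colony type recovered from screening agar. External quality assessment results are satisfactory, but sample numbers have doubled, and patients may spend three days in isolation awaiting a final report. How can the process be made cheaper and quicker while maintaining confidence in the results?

Replace parallel testing with a stepwise workflow built around a lateral flow carbapenemase test.

1. Report plates without suspect growth as negative at 18 to 24 hours.
2. Identify colonies by MALDI-TOF and stop work on irrelevant organisms.
3. Run the 15 minute lateral flow test once per relevant species, and report positives immediately.
4. Check negatives with a meropenem disc, reserving inactivation testing for those meeting the screening cutoff and PCR for discrepancies.
5. Limit MIC panels to first isolates, discrepancies or treatment needs, and skip repeat confirmation in recently confirmed carriers.

If only the inactivation test is positive, maintain precautions pending inhibitor tests or sequencing, even with low MICs. Its heavy inoculum occasionally lets chromosomal beta-lactamases mimic carbapenemases, but PCR also misses some real ones.

Check the algorithm against your last few hundred results to estimate savings and misses, then verify the new test on stored isolates. Agree with infection control which interim results end isolation, since that is where the bed days are saved.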